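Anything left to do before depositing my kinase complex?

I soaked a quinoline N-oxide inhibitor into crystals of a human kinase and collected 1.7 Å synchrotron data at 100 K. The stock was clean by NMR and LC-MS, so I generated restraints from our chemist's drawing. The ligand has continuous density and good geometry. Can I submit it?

Best answer: Locate the oxygen first. Your spectra describe the stock, but in an irradiated crystal that oxygen can migrate to carbon, most likely giving the 2-quinolone. Restraints keep either isomer looking tidy.

Remove the ligand and site waters, calculate a simulated-annealing omit map, exclude a flipped ring, and see which atom carries the oxygen. If migration looks plausible, refine both isomers identically and compare local difference peaks. Deposit the supported species, reporting what you soaked. If the map cannot decide, keep the N-oxide and say so. Evidence for migration is sparse, and radiation is only its inferred cause.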